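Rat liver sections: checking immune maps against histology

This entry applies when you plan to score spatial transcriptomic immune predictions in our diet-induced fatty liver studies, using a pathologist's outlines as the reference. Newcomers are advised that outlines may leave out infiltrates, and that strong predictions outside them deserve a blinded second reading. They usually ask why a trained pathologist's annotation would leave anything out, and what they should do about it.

Manual annotation is often not exhaustive. An outline records that something was seen, whereas blank space need not record any decision. In human breast cancer, whole immune infiltrates can go unmarked, even on slides with no immune outlines at all, and correct predictions there count as false positives. That is where the effect is established, so treat the completeness of our liver outlines as unknown.

1. Keep outlined spots as positives. Gaps elsewhere do not make them less informative.
2. Map one immune estimate from expression alone and another from the image alone, weighting 50 × 50 micron patches by their overlap with each spot. Unmarked regions high in both are good places to look. Where only one is high, view the H&E and leave the label for now, since unmarked calls can be wrong.
3. List unmarked spots whose predicted proportion exceeds the upper quartile by more than 1.5 times the interquartile range. A fixed rule stops you from choosing attractive examples.
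4. Draw the same number of other spots at random from that slide, and add outlined spots if it has any. The former show the liver's background grade, and the latter show how accepted infiltrates score.
5. Export a 100 × 100 micron H&E crop around each spot, because dense lymphocyte infiltrates can be recognized by eye.
6. Have a second pathologist grade each crop low (1), middle (2) or high (3). Conceal groups, predictions and the first annotation. Take most care here, because the grades are useful only as independent evidence.
7. Apply a one-sided Wilcoxon rank-sum test for candidates grading above random spots. This shows whether the model is finding more than background.
8. Compare candidates with outlined spots to judge how substantial the infiltrates are. A nonsignificant difference does not establish that they are equivalent.

Book the second reader when you submit the livers for sectioning. Count errors once the grades are back, with confirmed infiltrates excluded and listed separately.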